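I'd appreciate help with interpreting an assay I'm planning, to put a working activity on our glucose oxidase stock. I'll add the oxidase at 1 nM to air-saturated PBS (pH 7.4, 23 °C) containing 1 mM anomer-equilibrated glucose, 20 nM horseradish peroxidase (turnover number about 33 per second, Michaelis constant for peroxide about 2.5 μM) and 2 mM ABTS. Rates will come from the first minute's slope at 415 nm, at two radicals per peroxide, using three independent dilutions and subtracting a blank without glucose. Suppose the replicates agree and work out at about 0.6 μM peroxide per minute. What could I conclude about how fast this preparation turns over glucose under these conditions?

Your slope corresponds to 10 nM peroxide per second, so the main question is whether the peroxidase keeps up. Its capacity is 20 nM times 33 per second, or 660 nM per second, which is 66 times the observed flux. Peroxide should settle near 40 nM, with a response time of about four seconds. That lag would lower a line fitted over the first minute by roughly 2%, or an endpoint estimate by about 6%. The peroxidase would have to be several times less active than stated to matter much.

Lost peroxide or altered stoichiometry could also make the colour under-report. However, 2 mM ABTS strongly favours the normal two-radical cycle, the radical is stable enough over a minute, and plain PBS contains no reductant to bleach it. Trace catalase would have to compete with a peroxide removal rate of about 0.26 per second, which is implausible from a purified oxidase diluted to 1 nM. Depletion is negligible too, since you consume only 0.6 μM of roughly 250 μM oxygen and 1 mM glucose.

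You can conclude that the preparation turns over about 10 glucose molecules per second per enzyme in air-saturated PBS at pH 7.4, 23 °C and 1 mM total glucose. State whether your 1 nM counts dimers or flavin sites, because 10 per dimer means 5 per site. This is a sound working activity, averaged over any inactive protein in the stock. It is not kcat, since glucose is well below saturation.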